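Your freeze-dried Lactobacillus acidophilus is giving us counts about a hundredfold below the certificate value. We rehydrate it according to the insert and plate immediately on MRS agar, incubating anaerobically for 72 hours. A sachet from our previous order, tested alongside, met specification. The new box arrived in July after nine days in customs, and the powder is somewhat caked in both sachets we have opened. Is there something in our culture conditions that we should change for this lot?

No, your culture conditions look sound, since the older sachet met specification alongside. The new box was most likely damaged in transit. Caking suggests moisture uptake or heat exposure, and nine days in summer customs storage could explain a hundredfold loss. Changing the medium or incubation is very unlikely to recover that.

Please set the box aside, refrigerated, and send us a replacement request with:

- The lot and order numbers, and your counts for both lots.
- Photographs of the powder, seals and packaging.
- The tracking history, any temperature indicator reading, and your storage conditions since delivery.

Keep the remaining sachets sealed for possible return. The deciding check is a count on retained material from the same lot: a normal result points to shipping or sachet seals, while a low one points to the lot itself. If you can measure water activity, a freshly opened sachet reading above about 0.25, and clearly above the older lot, would support moisture entry.

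Meanwhile, use your previous stock. We wouldn't compensate with more powder, as the loss may vary between sachets and continue in storage. If you only need a growing culture, you can propagate a colony after confirming its identity.

For the replacement, request insulated cold shipping with a temperature logger, and have the customs paperwork ready before dispatch.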